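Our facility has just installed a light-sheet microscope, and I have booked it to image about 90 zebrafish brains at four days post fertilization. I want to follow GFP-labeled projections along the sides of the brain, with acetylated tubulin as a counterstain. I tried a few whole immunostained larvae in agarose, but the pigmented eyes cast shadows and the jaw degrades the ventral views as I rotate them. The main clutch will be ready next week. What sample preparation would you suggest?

The same tissues obstruct a light sheet and a confocal, so image isolated brains. Cutting 90 out of paraformaldehyde-fixed larvae would take most of a day, whereas changing the fixative lets you release them together.

Put anesthetized larvae in 2% trichloroacetic acid in PBST (PBS plus 1% Triton X-100) for several hours at room temperature. After several washes, rock them in 1 mg/mL collagenase in PBS. Allow 10–20 minutes, washing the enzyme out with PBST as soon as the bodies loosen or the time is up. Gentle swirling in a dish then separates brains from eyes and other debris.

Block and stain them, using both primaries at 1:1,000, before embedding. Include anti-GFP, because you cannot rely on native fluorescence after this acid. It also harms some other antigens and washes out transmitted-light detail, so orient each sample by its tubulin signal.

Support for this preparation is qualitative. Take a small batch through digestion, agarose mounting and imaging before your booking, and confirm that your lateral projections remain continuous. If the brains break, digest for less time.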